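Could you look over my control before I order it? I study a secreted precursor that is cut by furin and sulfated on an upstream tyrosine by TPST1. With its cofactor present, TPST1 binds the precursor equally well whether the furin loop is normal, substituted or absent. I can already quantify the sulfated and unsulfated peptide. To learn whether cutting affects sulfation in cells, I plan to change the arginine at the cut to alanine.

Go ahead with that substitution. Such mutants can mislead when one enzyme both cuts and modifies, because it may become trapped on the uncleavable site. That would call for a docking mutant and a site deletion. Here furin does the cutting, and TPST1 binding is indifferent to the loop, so that concern does not apply.

Express mutant and wild type in parallel and confirm that cutting is blocked. Divide the sulfated peptide's signal by the sulfated plus unsulfated signal. With comparable expression and secretion, a difference beyond replicate variation supports an effect of cleavage.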